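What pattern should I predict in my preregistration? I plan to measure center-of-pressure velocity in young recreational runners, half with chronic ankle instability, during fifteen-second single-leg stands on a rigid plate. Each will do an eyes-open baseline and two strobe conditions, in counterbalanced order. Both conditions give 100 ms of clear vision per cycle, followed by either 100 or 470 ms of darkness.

**Best answer:** People will warn you about learning across trials, but counterbalancing keeps that from favoring either condition. Look instead at how you've stretched one part of a repeating cycle. Doing that changes both the proportions of the cycle and its rate, and a system sensitive to both needn't follow either one neatly.

Your short darkness hides the scene 50% of the time at 5 Hz. The long one hides it 82.5% of the time at just 1.75 Hz. Predicting from darkness alone would overestimate sway in the second condition, and an ordinary result would look like a failed manipulation.

The arithmetic can't give you the outcome, but what is known about this task says not to expect a dose response. For healthy runners, predict a rise of roughly 45% over baseline in both conditions, since the effect has leveled off by half occlusion. For unstable ankles, predict an equal or smaller rise with the longer darkness, making the group gap larger at 5 Hz. Mark that second prediction as tentative, because its support is slight and its cause unknown. Register the conditions as categories, with a two-sided test of the group-by-condition interaction.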